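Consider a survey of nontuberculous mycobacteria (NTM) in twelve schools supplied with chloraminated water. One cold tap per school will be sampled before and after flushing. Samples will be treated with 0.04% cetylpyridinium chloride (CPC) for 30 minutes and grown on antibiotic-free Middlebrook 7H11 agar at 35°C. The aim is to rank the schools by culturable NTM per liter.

Establish what the colonies are before ranking anything. In one chloraminated city system cultured this way, MALDI-TOF mass spectrometry confirms under a tenth of unflushed-water isolates from the highest-count taps as NTM, whereas low-count buildings yield mostly NTM. If these schools behave similarly, raw totals could reorder them.

Acid-fast stain about 20 random colonies each from unflushed and flushed plates, beside a known NTM control. If nearly all are positive, identify a few and keep the count if they are NTM. Otherwise, proceed as follows.

1. Randomly pick at least 10% of each sample's colonies.
2. Run MALDI-TOF with bead extraction and a mycobacterial library, accepting Bruker Biotyper scores of at least 1.6.
3. Stain unmatched isolates, and sequence hsp65 or rpoB from acid-fast ones.
4. For each sample, calculate adjusted count = colony count × (NTM isolates ÷ isolates analyzed).

This estimates only recovered, identifiable NTM, so a low value does not establish scarcity in the water. Rank the schools by confirmed NTM, reporting both counts and how many picks stayed unidentified or failed to regrow.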